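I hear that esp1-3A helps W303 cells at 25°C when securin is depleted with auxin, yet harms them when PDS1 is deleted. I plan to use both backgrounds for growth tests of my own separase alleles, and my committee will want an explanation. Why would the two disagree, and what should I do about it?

The depleted cells suffer from excess separase activity. The removal method is a likely but unproven reason the deletion differs. Residual securin might import and activate separase without restraining it, or permanent loss might permit adaptation or aneuploidy.

Spot both backgrounds, each carrying OsTIR1, on the same auxin plates to settle whether removal method matters, though not why. Before judging your alleles, test extra wild-type ESP1 against vector in the degron. If it hurts only with auxin, take improved growth as probably lower activity and poorer growth as probably higher.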